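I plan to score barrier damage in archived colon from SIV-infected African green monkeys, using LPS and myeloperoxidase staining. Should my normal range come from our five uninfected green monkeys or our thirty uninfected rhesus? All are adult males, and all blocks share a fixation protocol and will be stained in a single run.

Most people would ask about batch effects, but your shared processing covers that. What matters more is borrowing "normal" from another population. If something irrelevant lifts a score, the population with more of it looks abnormal. Psychologists meet this when they count choices of the poorer option as exploration: once rewards reverse, mere habit raises the count.

For you, the irrelevant contribution may be LPS held by resident phagocytes. Whatever the reason, healthy green monkeys have more of both markers than healthy rhesus, as much as some chronically infected rhesus, despite intact epithelium and almost LPS-free peripheral nodes. The rhesus range would diagnose damage that isn't there.

Use the five green monkeys, and show their individual values, since the range will be rough. Also measure the percentage of epithelium with claudin-3 breaks, and stain axillary nodes for LPS. Report barrier failure when staining above that baseline coincides with breaks and spread to the nodes.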